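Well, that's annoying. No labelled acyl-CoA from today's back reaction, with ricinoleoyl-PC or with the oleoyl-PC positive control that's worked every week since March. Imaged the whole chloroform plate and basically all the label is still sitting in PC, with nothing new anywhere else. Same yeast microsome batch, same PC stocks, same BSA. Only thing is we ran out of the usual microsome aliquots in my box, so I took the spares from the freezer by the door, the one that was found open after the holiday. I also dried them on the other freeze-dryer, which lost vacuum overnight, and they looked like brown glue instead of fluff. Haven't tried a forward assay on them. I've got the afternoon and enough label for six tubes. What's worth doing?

Those microsomes are almost certainly dead, so I'd check them without label and save your six tubes. They may have thawed in the open freezer, and brown glue means they melted and collapsed when the vacuum failed. Either could kill the enzyme, and unchanged PC in your reliable control fits that.

First, if you haven't already, count some of today's aqueous phase, since acyl-CoA goes there and won't show on the chloroform plate. I'd expect background.

Then run a forward assay on a spare that hasn't been dried, the resuspended glue if any remains, and any trustworthy active microsomes you can borrow. Use about 50 µM lyso-PC and 25 to 50 µM unlabelled oleoyl-CoA at your usual pH, with a few protein amounts and a minus-lyso-PC blank for each sample. Follow CoA release with DTNB at 412 nm, leaving out DTT and mercaptoethanol. Stopping the reaction before adding DTNB avoids inhibiting the enzyme. The forward reaction is much faster than the reverse, so it is the easier test of survival.

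If the undried spare works and the glue doesn't, the dryer did it. Dry more spares on your usual machine, with the samples frozen hard before they go on, and check that the vacuum holds before leaving. If both are dead or weak while the borrowed prep works, discard the spares. If both are properly active, make fresh CoA, along with any other cofactor solution, and suspect poor delivery of PC into the collapsed material.

Once you have active, properly dried microsomes, spend three tubes on oleoyl-PC, as a duplicate plus a blank with excess DTNB to scavenge CoA. Use the other three the same way for ricinoleoyl-PC only after that control works. For both, count free fatty acid on the chloroform plate as well as acyl-CoA and subtract the blank, because yeast thioesterases hydrolyse nearly all ricinoleoyl-CoA even with BSA present.

Whatever the result, start a yeast preculture today, since I wouldn't trust those spares for quantitative comparisons, and split the next batch between two freezers. Today's ricinoleoyl-PC result tells you nothing about that substrate, so leave it out of your data.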